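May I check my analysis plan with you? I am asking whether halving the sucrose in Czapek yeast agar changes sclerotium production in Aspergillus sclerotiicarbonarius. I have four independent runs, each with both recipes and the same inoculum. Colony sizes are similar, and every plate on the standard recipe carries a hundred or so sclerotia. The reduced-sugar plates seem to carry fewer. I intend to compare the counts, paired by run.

Go ahead with the paired comparison. Average the plate counts for each recipe within each run, then report the mean of the four differences with a confidence interval. Special plates become necessary when the control makes no sclerotia, as with laboratory A. niger, which is induced by sparse plating on malt extract agar with 1% Triton X-100 for six days at 30°C. Your standard plates already carry plenty, so a decrease is measurable. Adding detergent would only introduce another variable into a question about sucrose.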